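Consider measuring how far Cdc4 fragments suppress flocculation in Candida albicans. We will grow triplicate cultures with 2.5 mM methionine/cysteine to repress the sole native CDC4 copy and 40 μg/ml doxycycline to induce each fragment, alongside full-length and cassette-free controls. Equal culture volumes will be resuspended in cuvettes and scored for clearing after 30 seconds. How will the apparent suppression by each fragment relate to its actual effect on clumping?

Clearing depends on what is sinking, and Cdc4 depletion produces filaments as well as clumps. Could larger individual cells pass for flocculation? Single yeast cells sink at roughly a micrometre per second, and even filaments sinking ten times faster would travel only about 0.3 mm in 30 seconds. Visible clearing that quickly requires large aggregates, although the assay won't distinguish adhesion from tangling.

Equal volumes also needn't contain equal biomass, and denser suspensions form clumps faster. However, your flocs will largely have formed during growth, and Cdc4-depleted C. albicans keeps growing. A modest density difference could reorder two similar fragments, but it would probably take a severalfold difference to make a flocculent culture look dispersed. That is unlikely with matched inocula and the same medium, and you would notice it in the pellets.

Apparent suppression should therefore track actual suppression of clumping. The cassette-free control should clear quickly, the full-length strain should stay turbid, and partly active fragments should fall between them. Resuspend each sample identically and read the scores as a ranking, since half as much clearing needn't mean half as much clumping.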